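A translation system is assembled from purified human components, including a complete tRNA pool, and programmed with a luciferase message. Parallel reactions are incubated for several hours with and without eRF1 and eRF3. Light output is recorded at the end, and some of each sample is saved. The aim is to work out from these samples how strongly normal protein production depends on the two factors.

Equating similar brightness with factor independence would confuse activity with correct termination. Light sums over all products, each weighted by its activity. Without release factors, mismatched tRNAs apparently decode the stop eventually, so active, extended chains can keep that sum nearly unchanged. Mass, however, rises by 0.11 kDa per added codon.

It follows that size is the better test. Blot an N-terminally tagged reporter from both reactions and look for upshifted bands that survive RNase A. Findings differ between laboratories, so compare light and size in your own system.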